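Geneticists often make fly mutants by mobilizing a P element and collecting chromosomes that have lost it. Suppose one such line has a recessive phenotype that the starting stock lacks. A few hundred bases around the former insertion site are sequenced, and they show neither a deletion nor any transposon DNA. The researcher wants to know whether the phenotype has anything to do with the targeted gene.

**1. Does the read establish that the gene is undamaged?**

No. A few bases may have been gained or lost 1–2 kb away, although the frequency of such events is unknown.

**2. What must precede blaming a background mutation?**

Sequence the complete gene, its promoter and at least 2 kb in both directions from the site, using homozygotes. Include normal-sized PCR products, since tiny indels barely shift a band.

**3. What is the right comparison?**

Use the parental insertion chromosome, sequenced over the same interval. The genome assembly cannot distinguish new damage from old polymorphisms.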